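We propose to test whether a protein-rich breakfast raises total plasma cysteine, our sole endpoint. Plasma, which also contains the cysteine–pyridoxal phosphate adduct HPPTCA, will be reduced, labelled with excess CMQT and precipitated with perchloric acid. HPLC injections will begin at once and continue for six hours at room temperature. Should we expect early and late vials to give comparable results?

Review. These extracts will wait with reagent still present, so their composition may change. Crystallographers meet this when a trifluoromethyl compound turns into a carboxylic acid over weeks in wet solvent. Such conversion misleads only if it alters the quantity being reported.

A reaction will indeed continue here. Remaining CMQT slowly labels HPPTCA after acidification, probably through ring opening, and that peak grows for about five hours before stabilising. Early injections would underestimate it. However, its derivative is distinct and elutes before the aminothiols, while the cysteine peak barely changes. Since cysteine is the only endpoint, early and late vials should be comparable. I support the schedule as written.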